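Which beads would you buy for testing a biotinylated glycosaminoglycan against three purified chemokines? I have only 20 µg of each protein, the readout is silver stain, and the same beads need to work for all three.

I'd buy streptavidin magnetic beads, such as Dynabeads M-280 Streptavidin. They wash cleanly in small volumes, and their surface is less likely than carboxylated versions to attract basic chemokines. Plan on eluting with salt, because boiling releases streptavidin monomers near 13 kDa, uncomfortably close to your proteins.

1. Load 25 µL of beads per reaction with about 1 µg of glycosaminoglycan for 30 minutes, then wash. Prewashing with elution buffer reduces background, including BSA from the beads.
2. Add 0.5 µg chemokine in 100 µL PBS with 0.05% Tween 20, and rotate for an hour in low-binding tubes. Omit carrier protein, since silver will stain it.
3. Wash quickly three times in the same buffer.
4. Elute in 15 µL of buffered 1.5 M NaCl, then dilute about fourfold or desalt so the lanes run straight.
5. Run a Tris-Tricine gel with 50 ng of input and the unbound fraction alongside.

For each chemokine, include biotin-blocked beads without glycosaminoglycan and a competition with excess free heparin. That uses under 2 µg per protein, leaving plenty for repeats.

If one sticks to the control beads, raise the wash to 250 mM NaCl for all three. Streptavidin agarose is the better choice if you need more capacity for weak binders, though small samples are harder to recover from it.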